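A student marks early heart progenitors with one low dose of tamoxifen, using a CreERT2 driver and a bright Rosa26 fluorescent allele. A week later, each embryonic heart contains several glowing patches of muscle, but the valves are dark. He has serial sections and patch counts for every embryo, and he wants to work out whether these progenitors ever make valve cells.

Each patch begins with a recombination event. Suppose n progenitors will supply the valves, and each recombines independently with probability p. The chance of completely unlabeled valves is then (1 − p)^n.

For illustration, take n = 20. Valves stay dark about 80% of the time when p = 0.01, but about 1% of the time when p = 0.2. Muscle with hundreds of founders would usually glow either way. Brightness appears nowhere in the formula.

Reporter choice alone can shift p more than tenfold, even within Rosa26. Under Wnt2-CreERT2, for example, faint R26R-EYFP recombines much more readily than brilliant mTmG. Other drivers may rank them differently, so he must test his own.

He should breed driver heterozygotes to EYFP/mTmG mice, pulse as before, and measure the labeled fraction of live heart cells by flow cytometry. Ratios within several litters will identify the more efficient reporter. He should then search its valves in thick, anti-GFP-stained sections, checking any clusters against cell-type markers and tamoxifen-free controls. His present sections cannot exclude a valve fate.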